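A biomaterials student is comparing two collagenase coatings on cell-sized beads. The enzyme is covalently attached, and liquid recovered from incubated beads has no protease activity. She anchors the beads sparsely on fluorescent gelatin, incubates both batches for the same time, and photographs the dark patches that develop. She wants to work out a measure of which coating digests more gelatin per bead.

Dark patches form wherever active enzyme meets gelatin, so total loss equals contact digestion plus digestion by released enzyme. With living cells that shed protease on vesicles, the second term can change independently and needs its own count, divided by cell-free area. Moving cells can also leave trails.

Here the enzyme stays bound, the liquid is inactive and the beads are anchored, so only contact digestion remains. The usual measure follows directly: activity = degraded area at the beads ÷ number of beads. She should compare that value between coatings across independent preparations.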